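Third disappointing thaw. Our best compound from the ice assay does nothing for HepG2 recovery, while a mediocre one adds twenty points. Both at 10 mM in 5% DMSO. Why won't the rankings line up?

Most likely, ice recrystallization isn't what limits your HepG2 recovery, so both results can be right. Assuming your assay measures grain growth, it misses osmotic injury, intracellular ice, membrane damage and apoptosis. Your mediocre compound may reduce one of those, or enter cells better.

There are two other good candidates. Your best inhibitor may be toxic at 10 mM, cancelling its benefit, in which case a lower dose or shorter exposure should help. Or, if you screened in plain buffer, its activity may not carry over to freezing medium, since DMSO leaves more unfrozen liquid and dilutes the compound around the ice.

Before another thaw, expose unfrozen cells to each compound in 5% DMSO for your usual handling time, wash, and count at 24 hours. Meanwhile, repeat the ice assay in the actual medium, checking pH and precipitation. Cell loss points to toxicity, while a changed ranking means you should screen in that medium. If neither explains it, repeat the assay with cells at your freezing density, with and without each compound. Cells can change an additive's effect on ice, though that's a long shot for small molecules with HepG2.

Then freeze both at 1, 3 and 10 mM alongside DMSO alone, using one cell batch at 1 °C per minute. Count live cells at 24 hours against the number frozen, because immediate viability flatters recovery. Include a slowly thawed set: a benefit appearing only there suggests your normal thaw already outruns recrystallization.

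If the twenty points hold at 24 hours, make the mediocre compound your lead.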